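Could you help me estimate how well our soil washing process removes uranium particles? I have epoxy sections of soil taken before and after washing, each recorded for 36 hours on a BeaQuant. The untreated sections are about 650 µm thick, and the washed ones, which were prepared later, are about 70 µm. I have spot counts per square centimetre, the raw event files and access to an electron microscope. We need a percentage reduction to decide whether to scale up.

Your untreated sections are far thicker than 100 µm, and your washed ones are thinner. Surface air pockets can give weak false spots in thick sections but rarely do in thin ones, so raw counts could flatter the washing. Neither spectra nor moving the sections will reliably reveal this.

First, divide every spot's events in both sets into about 25 equal time bins, starting from the beginning of the run. Uranium counts stay level within noise. Pockets typically build over about 4–10 hours and then flatten, while dust and electronic faults usually decline. Treat spots with too few events as unresolved.

Next, overlay the maps on electron micrographs. A rising spot above a void is very probably false. Check steady spots by elemental mapping, although a missing match does not disprove them.

Finally, calculate the reduction as 100 × (1 − washed density/untreated density), using steady spots per unit soil area. Repeat with unresolved spots included. If that changes your decision, polish the untreated sections below 100 µm and record them afresh, bearing in mind that polishing removes some grains.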